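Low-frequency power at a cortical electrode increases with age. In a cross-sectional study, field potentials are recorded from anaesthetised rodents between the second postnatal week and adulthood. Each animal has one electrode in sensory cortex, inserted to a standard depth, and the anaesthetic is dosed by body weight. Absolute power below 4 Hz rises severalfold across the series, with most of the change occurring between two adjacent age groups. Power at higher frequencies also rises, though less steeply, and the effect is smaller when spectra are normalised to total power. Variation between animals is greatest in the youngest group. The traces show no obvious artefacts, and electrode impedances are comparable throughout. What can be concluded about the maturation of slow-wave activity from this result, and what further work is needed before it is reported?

You can conclude that low-frequency power at this depth increases with age under this anaesthetic protocol. Maturation of slow waves is plausible, but it isn't yet isolated. Because higher frequencies also rise and normalisation shrinks the effect, part of the change is a general growth in signal amplitude. Normalisation can also understate a real change, since delta dominates total power.

There are two main alternatives. One is anaesthetic state. The same dose per kilogram doesn't produce the same depth at different ages, and long silent periods in pups could explain both their low power and their variability.

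The other is electrode position. Slow waves are smallest where they reverse polarity, and that point rises as middle-layer synaptic currents mature, even once layer thickness is nearly adult. In rat hindlimb cortex under urethane, it lies around 750 to 900 µm at P14 to 16 and near 400 µm in adults. An electrode at 800 to 1,000 µm could therefore sit near the minimum in pups and near the maximum in adults, exaggerating a real increase and adding variability among pups. Other preparations need their own depth profiles.

The step between groups could be a real transition or the reversal moving away from the electrode, but also check whether it coincides with a change of batch, rig or filter settings.

Start with the existing traces. Measure the time spent silent, then the rate, amplitude, polarity and duration of slow waves, and recompute spectra in comparable states. If the age effect vanishes, it mainly reflects how continuous the activity is. Separate the aperiodic background from any oscillatory peak with specparam, using spectra from windows of about 10 s. Plot each animal's log power against exact age, include litter as a random effect, and compare breathing, temperature and time since induction.

For new work, I'd use a laminar probe spanning the cortex, with a distant reference and dye-marked tracks, in roughly six to eight animals per age, drawn from several litters, concentrating on the two ages around the step. Record each at two or three anaesthetic levels, with multiunit activity to confirm up and down states. Compare whole depth profiles and current source density, since matching layers doesn't match distance from the reversal. A difference that persists at each age's strongest depth and across levels would be good evidence of maturation. A claim about sleep needs recordings during natural sleep.

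If further experiments aren't possible, report the reanalysis as an age-related increase in field potential power under anaesthesia, stating that position relative to the reversal and anaesthetic depth were not matched.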